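Why would a good enzyme look bad? USER II opens hairpin adapters on DNA before amplification. It cuts free adapter readily, but put it into a finished ligation and most of the product stays closed. Some unidentified leftover probably inhibits it, and purifying the DNA first restores cutting.

Or take hydrogenase, which consumes hydrogen. In crude cyanobacterial extract it works slowly and quits early, probably because small inhibitors or residual oxygen come with it. Desalting improves matters. In both cases, something inherited from the preparation seems to make the reading too low.

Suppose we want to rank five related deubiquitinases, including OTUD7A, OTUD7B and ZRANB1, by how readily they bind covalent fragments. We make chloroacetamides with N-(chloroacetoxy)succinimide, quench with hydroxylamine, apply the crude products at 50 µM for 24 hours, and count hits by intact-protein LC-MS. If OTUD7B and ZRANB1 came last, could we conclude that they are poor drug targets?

Our proteins also inherit the contents of an earlier step. The crude library stands where the ligation and the extract stood, and this time we can name the culprit. Hydroxylamine causes those two proteins to lose signal, probably by destabilising them, while even the closely related OTUD7A copes. We might be ranking tolerance of the quench, and abandon two useful targets.

Cleanup helps in the other cases, but here omission is simpler. Give each protein a full incubation with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, and compare absolute signal. Screen the sensitive ones unquenched, if that blank leaves them mostly unmodified, with reagent-only wells alongside. Discard compounds giving multiple adducts. Percentages from quenched and unquenched screens aren't comparable, so confirm hits with purified compounds before comparing targets.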